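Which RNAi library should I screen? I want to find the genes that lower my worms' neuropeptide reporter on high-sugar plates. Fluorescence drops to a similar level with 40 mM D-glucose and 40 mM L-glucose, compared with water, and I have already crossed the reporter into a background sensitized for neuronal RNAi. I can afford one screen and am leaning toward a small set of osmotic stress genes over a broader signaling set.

Your choice rests on an osmotic cause that those plates cannot establish. L-glucose has glucose's chemical reactivity and, for some readouts, reproduces its effect nonosmotically. Before ordering, run water, both glucoses and 40 mM sorbitol side by side, then put confidence intervals on each glucose's difference from sorbitol. If all three solutes lower fluorescence similarly, the osmotic set is sensible. If only the glucoses do, and both clearly differ from sorbitol, choose the broader set, because glucose probably acts without being metabolized, through a pathway these controls cannot identify.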